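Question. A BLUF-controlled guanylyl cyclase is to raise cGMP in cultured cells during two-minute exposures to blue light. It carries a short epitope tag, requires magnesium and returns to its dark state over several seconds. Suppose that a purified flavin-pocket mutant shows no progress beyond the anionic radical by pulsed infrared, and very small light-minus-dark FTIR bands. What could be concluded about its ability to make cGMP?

Model answer. Both observations are negatives from indirect tests, and each test has its own blind spot. Agreement between such tests is weak assurance, since a working system may fall into both. Measuring one excitation neglects what many can accumulate, and measuring an increment neglects the starting level.

Here, slow recovery could let inefficient activation mount up during the exposure. Separately, molecules resting in an active shape would contribute little to the FTIR. Calling the mutant dead could lead someone to attribute its effects on cells to something other than cGMP.

Its activity therefore remains unknown. A related adenylyl cyclase can combine these spectra with near-wild-type kcat/KM under continuous light. That evidence is narrow and the explanations provisional, so for this enzyme it justifies a test and no prediction. Measure cGMP in quenched reactions after two minutes of light or darkness, at several GTP concentrations, with wild type alongside. High absolute dark activity would point to pre-activation. A slight flavin red shift during sustained illumination would be supporting evidence of switching, but the verdict should come from the cGMP measurements.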